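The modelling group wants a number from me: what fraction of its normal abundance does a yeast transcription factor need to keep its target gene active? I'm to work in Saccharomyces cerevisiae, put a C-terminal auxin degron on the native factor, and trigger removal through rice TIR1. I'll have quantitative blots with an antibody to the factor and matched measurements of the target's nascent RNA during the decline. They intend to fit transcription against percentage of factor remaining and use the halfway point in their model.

Their number depends on what I call 100%. The easy choice is the sample taken just before auxin, but plain TIR1 lowers C-terminally tagged GFP by about 30% before treatment. If my factor behaved likewise, an apparent halfway point at 50% would really lie at about 35% of normal. Transcription might also be reduced from the outset.

Skp1-TIR1 avoids that loss with GFP, at the price of slower depletion. I can't simply borrow either the 30% or the ranking, because neither is established for native proteins. The fusion doesn't guarantee a normal start, either. So I need to work in this order.

1. I'll make the tagged factor in three backgrounds, with no receptor, plain TIR1 and the fusion, and grow the untagged parent beside them on glucose.

2. Before treatment, I'll measure factor abundance and target transcription in all four. Parent versus receptor-free strain gives me the tag's own effect. If that strain is abnormal, I'll try another tag or terminus first, since rescaling can't repair a factor that works badly.

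3. I'll calculate each receptor's leak as one minus its untreated abundance divided by the abundance in the receptor-free tagged strain.

4. I'll add 1 mM NAA to every culture in early log phase and sample closely at first, as the factor is nuclear. The controls will show whether auxin alters transcription by itself.

5. I'll express abundance and transcription relative to the untagged parent at the matching time, and fit the curve on that scale.

For this job, leak is intolerable if it has already pulled transcription down, because I would lose the top of the curve. If plain TIR1 leaves that plateau intact, I'll use it. If it doesn't, I'll take the modellers' number from the fusion strain, provided that it preserves the factor and drives it through the relevant range within my time course.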